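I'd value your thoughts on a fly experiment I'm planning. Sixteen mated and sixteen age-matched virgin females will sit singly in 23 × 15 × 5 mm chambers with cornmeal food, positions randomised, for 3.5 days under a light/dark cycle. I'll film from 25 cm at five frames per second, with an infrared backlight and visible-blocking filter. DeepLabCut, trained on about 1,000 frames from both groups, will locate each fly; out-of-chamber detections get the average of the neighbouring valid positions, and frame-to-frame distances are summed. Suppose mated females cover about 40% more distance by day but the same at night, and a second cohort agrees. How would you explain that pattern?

If this result were false despite randomised positions and a second cohort, the likeliest source would be the conversion of coordinates into distance. Every tracking error adds path length, the correction catches only detections outside the chamber, and a repeat would reproduce any systematic bias. At five frames per second, twelve hours contains 216,000 frames, so an illustrative jitter of 0.05 mm per frame would add about 11 metres to a motionless fly.

Jitter could therefore inflate the totals, but to create this pattern it would have to be much greater in mated females, and only by day. The infrared backlight and filter make day and night images essentially alike, and the network was trained on both groups. Shared jitter would tend to shrink the percentage difference, while errors due to body shape should also appear at night.

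A more specific possibility is that mated females produce larvae, which hatch after about a day and could attract false detections inside the chamber. However, young larvae are much smaller than adults and largely stay in the food. Their interference should also grow across the recording and continue in darkness. Poorer tracking of females sitting on the food could be time-dependent, but it would need to be frequent to add 40%, and would show as obvious jumps in a few overlaid daytime clips. Neither route is likely to account for the result.

The best explanation is a real increase in daytime locomotion after mating. Virgin females take a substantial siesta, and sex peptide transferred in seminal fluid reduces this daytime sleep while promoting feeding and egg laying. Night-time sleep is less affected, consistent with the unchanged distance then. The extra movement should appear mainly as fewer or shorter daytime rest bouts. Attributing it specifically to sex peptide would require females mated to males lacking that peptide.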